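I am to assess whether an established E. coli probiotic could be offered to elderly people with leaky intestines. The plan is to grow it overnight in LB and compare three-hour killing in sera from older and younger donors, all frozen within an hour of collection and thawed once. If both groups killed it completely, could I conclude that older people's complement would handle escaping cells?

The obvious objection is complement decaying in storage, but prompt freezing and a single thaw answer that.

What bothers me more is that the donors vary while the bacteria all have one past, unlike the past that matters. Living samples retain the effects of where they grew. I remember that a leaf-freezing test predicts cereal winter survival better after weeks outdoors in frost than just after hardening, possibly because the membranes need that exposure.

My flask may similarly be a poor substitute for an intestine. I could conclude only that both groups kill LB-grown cells, and anything more risks false comfort. Even an established probiotic can switch from dying in serum after LB to multiplying after glucose minimal medium. Why is unknown, but the small amount of mouse evidence puts fecal cells nearer the minimal-medium result.

I'll test every serum against both LB cultures and M9 cultures with 0.4% glucose, matched for growth phase, with no recovery in rich broth. I'll judge on the highest survival and request fresh feces from singly colonized mice, to test without regrowth.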